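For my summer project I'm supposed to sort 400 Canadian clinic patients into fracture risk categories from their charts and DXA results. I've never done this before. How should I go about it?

Use Canadian FRAX with femoral neck BMD, after confirming categories with your supervisor. The 2023 guideline's treatment bands are under 15%, 15 to 19.9% and 20% or more for ten-year major fracture risk. Older reports, including CAROC, use 10% and 20% cutoffs.

Once privacy approval is in place, build a spreadsheet with one coded row per patient and every FRAX input as of the scan date. Record missing answers as unknown. Enter BMD with the correct scanner make.

Separately flag hip, vertebral or multiple fragility fractures, which mean high risk regardless of score, along with T-scores of -2.5 or lower and current treatment. FRAX doesn't apply under 40.

Do 20 charts first and have someone score them independently, so you settle disagreements before tackling the rest.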